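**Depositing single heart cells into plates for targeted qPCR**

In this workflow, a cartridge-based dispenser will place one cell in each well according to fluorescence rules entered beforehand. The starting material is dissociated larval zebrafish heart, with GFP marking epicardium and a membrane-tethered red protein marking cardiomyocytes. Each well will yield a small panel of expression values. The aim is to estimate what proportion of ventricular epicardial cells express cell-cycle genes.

1. Before writing the rules, take confocal stacks of whole hearts of the same age and map any red signal in epicardial cells. Some ventricular epicardium is dimly red with tcf21:NLS-EGFP and myl7:mherry-CAAX at four days; other combinations need checking. A "green, not red" rule would omit such cells from your proportion and probably give the outflow tract undue weight.
2. Calibrate on unlabelled and single-colour hearts, then inspect red in every live green singlet, because the signal of interest is faint.
3. Assign some wells to red-only cells, which provide a cardiomyocyte standard.
4. Put postnb, wt1a, aldh1a2, ttn.2 and myh7 on the panel for comparison with that standard. The red signal is unexplained, and if it comes from adhering muscle membrane, RNA could accompany it. Expect to detect only substantial carry-over.
5. Enter the rule that matches your hearts. Require absence of red if the epicardium shows none and dual-colour singlets are rare. If ventricular epicardium shows red, dispense those singlets too, since they belong in your count.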